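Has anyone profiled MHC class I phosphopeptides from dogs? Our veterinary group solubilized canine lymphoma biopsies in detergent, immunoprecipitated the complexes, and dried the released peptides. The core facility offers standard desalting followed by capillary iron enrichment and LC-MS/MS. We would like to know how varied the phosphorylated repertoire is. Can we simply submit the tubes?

A quick submission could make the repertoire look narrower than it is. Standard C18 desalting can miss hydrophilic peptides and pass along detergents and polymers that suppress the others, whatever the species. Ask for hydrophilic interaction (HILIC) cleanup.

Start by digesting biopsy DNA, which can stop capillary flow. Give each tube 5 U Benzonase in 100 µL of 20 mM Tris (pH 8)/2 mM MgCl₂ for an hour at 37 °C, add phosphopeptide standards, and dry it.

Condition a 10 µL polyhydroxyethyl aspartamide tip, finishing with 90% acetonitrile/20 mM ammonium formate (pH 3). Dissolve your sample in 10 µL of 200 mM ammonium formate followed by 90 µL acetonitrile. After loading, rinse with the equilibration solvent and elute twice using 100 µL of 50% acetonitrile/0.2% acetic acid.

Before Fe-NTA enrichment, dry completely and esterify in a hood with anhydrous 3 M methanolic HCl. Use two 15-minute rounds, because longer exposure adds side products.

The supporting evidence is thin and concerns total human HLA peptides, so try both cleanups on a divided canine sample if you can.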